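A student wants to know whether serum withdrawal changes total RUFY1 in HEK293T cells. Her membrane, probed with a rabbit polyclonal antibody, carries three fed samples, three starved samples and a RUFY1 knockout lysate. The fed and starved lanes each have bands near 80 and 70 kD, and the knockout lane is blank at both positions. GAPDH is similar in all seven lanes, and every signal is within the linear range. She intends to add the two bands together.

The right calculation follows from what produces the light in each band.

1. An antibody gives signal wherever it binds. Within the linear range, a band therefore consists of signal proportional to RUFY1, signal from any other recognized protein of that size, and membrane background.

2. Local subtraction removes the last of these. For bright bands on a dark field, S = area × (band mean − background mean).

3. After correction for loading, the two control bands add up to R + C, where R comes from RUFY1 and C from unrelated protein.

4. If treatment multiplies the RUFY1 signal by F and leaves C alone, the measured ratio is (F × R + C) / (R + C).

5. Writing f = C / (R + C) turns this into (1 − f) × F + f. Any constant unrelated signal thus draws the answer toward one.

6. The value of f depends on the antibody and the cells. It matters when HeLa lysate is probed with Santa Cruz sc-398740, whose 70 kD band persists after knockdown despite having the short isoform's size. There, one measures only the 80 kD band and calls it long-isoform RUFY1.

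7. This student has a different antibody, and her properly loaded knockout lane is empty at both sizes. Removing RUFY1 sets R to zero, so that lane displays C directly. C is effectively zero, f is therefore zero, and the measured ratio equals F.

8. She can add the bands as intended. For each lane, she calculates T = (S₈₀ + S₇₀) / S_GAPDH.

9. She divides each T by the mean T of the fed lanes on that membrane and reports the fold change in total RUFY1.

Dropping her lower band would discard real protein, roughly half of the RUFY1 in HEK293T cells.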